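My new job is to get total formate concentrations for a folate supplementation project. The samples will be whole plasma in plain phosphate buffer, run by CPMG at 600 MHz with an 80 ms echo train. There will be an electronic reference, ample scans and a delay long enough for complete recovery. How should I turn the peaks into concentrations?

Wanting a total from a relaxation-filtered spectrum with the protein still in it gives me pause. Compounds that exchange on and off protein lose part of their signal in the filter, and broaden accordingly. For lysine or creatinine, I'd multiply the visible amount by about 1 + 0.567 × the excess width in Hz.

That loss depends on the compound actually binding, though, and formate doesn't bind plasma protein. This is precisely why its line serves to track shimming when other metabolites are corrected. There is no bound fraction to restore, and a change in shimming alters its shape while preserving its area.

Ordinary quantification will do. I'll fit the singlet near 8.45 ppm, count it as one proton, convert its area against the electronic reference and multiply by the dilution factor.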